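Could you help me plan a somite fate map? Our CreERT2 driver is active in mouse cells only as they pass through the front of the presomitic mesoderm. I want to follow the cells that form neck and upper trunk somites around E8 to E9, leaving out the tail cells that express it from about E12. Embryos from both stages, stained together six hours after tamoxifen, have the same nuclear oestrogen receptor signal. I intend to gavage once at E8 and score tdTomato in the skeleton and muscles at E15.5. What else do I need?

A hasty map would draw a sharp boundary at the somite forming when you gavaged. The drug acts for a day or more, so expect a band of labelled segments with a fading rear edge. With that allowance, your single early dose is the right design.

Early dosing can favour the wrong cells when a later cohort arrives within the drug's active period and expresses the driver more strongly. Your cohorts have matching Cre signal, so the tail cells have no such advantage. They also arrive four days after the dose, when little drug should remain. You can rely on timing in the normal way.

First, set up timed matings, preferably with a short pairing period. Somites form about every two hours, so differences in age will shift the labelled band.

Second, weigh each female and give your line's established dose at E8. Give a separate group vehicle alone to reveal any recombination that occurs without tamoxifen.

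Third, collect a litter at about E10.5. Count somites and record the first and last labelled segments. This tells you which starting population your map describes.

Fourth, collect the remaining litters at E15.5. Section at matched axial levels, include the tail as a routine negative region, and counterstain for cartilage and muscle. Keep the imaging settings constant.

Fifth, divide labelled area by total area for each structure. Calculate this separately for each embryo, and use several litters so that one unusually advanced pregnancy does not set your boundaries.

Finally, report structures labelled above background as containing descendants of cells that expressed the driver in the day or two after E8. Patchy coverage may reflect incomplete recombination, so treat it as a minimum contribution in cartilage. In muscle, fusion spreads the reporter through whole fibres, so area is only a rough guide. There is no reason to add a second Cre line or a staggered dosing series.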